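A bacterial reporter gene with nothing inserted in front of it still makes a little enzyme. Inserting DNA can lower that background, possibly by blocking stray transcription, so a fragment with a real but weak promoter merely ties with the empty control. A blank built differently from the sample can carry extra signal.

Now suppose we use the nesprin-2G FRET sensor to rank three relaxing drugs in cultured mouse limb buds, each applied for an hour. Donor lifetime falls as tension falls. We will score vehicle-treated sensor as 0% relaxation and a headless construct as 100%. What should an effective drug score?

One end of our scale comes from a differently built molecule, whose quirks enter every score. The headless construct is our empty reporter. If it reads too long, the apparent resting tension shrinks, and if it overtakes the sensor, the scale flips.

Headless controls usually read shorter, but the limited limb bud evidence puts this one longer. Expect a good drug to score below zero, as though it tightened nuclei.

Rank the drugs instead by how much they shorten the full-length sensor's lifetime against vehicle, with Rho-kinase inhibition as a positive control. Check the headless construct's mean, localisation and regional stability, and include donor-only to define zero FRET. In each fit, fix the fast, probably autofluorescent lifetime from the whole field, and score only the slower one.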